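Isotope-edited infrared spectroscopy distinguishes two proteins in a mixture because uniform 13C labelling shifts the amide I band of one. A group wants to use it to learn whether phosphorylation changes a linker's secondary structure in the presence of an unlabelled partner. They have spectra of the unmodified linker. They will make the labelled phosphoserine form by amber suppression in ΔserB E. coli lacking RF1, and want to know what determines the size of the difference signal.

Absorbances add. If a fraction f carries phosphate and the remainder resembles unmodified linker, the observed spectrum is fP + (1 − f)U, where P and U are the pure spectra. Subtracting the control leaves f(P − U), so the signal scales with f.

Translation sets that fraction. Without RF1, a chain that misses phosphoserine is usually completed through near-cognate decoding. Given C correct chains and M misread ones, yield counts C + M, while f = C/(C + M). Conventional labelling, with crowded cells expressing cool in minimal medium, keeps the sum high but can reduce f to a tenth. A real structural change would nearly disappear.

The preparation must therefore maximise f. Inoculate complete 13C medium with 1% non-induced starter, grow only to OD600 0.6–0.8, and induce there with 1 mM IPTG. Hold 37°C, where f can approach 0.8–0.9, reserving temperatures down to 25°C for solubility problems.

Little is known about variation between sites. Test 25, 30 and 37°C without isotope first, taking f as the shifted share of total Phos-tag band intensity beside an unmodified control. Recheck the 13C preparation, including its mass.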